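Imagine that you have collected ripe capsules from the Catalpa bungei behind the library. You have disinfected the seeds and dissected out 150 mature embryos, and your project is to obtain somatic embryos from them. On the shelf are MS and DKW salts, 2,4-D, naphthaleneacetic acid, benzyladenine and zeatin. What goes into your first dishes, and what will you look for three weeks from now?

Most of you would choose 2,4-D with a trace of cytokinin and wait for crumbly yellow callus. Here you would probably get brown tissue that dies. Let cytokinin lead instead, with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid in MS. Around half your explants should make green callus. Keep those firm green lumps! Pass them through DKW and then back to MS salts, both rich in cytokinin, and only then will a few become embryogenic. The evidence covers just one genotype, so confirm that your tree's callus really yields embryos.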